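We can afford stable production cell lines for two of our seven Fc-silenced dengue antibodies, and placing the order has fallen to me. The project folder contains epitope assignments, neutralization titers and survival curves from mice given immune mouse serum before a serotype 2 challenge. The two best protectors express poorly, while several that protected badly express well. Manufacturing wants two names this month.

The order depends on whether those poor protectors are really inactive. All I know is that they lost against mouse serum. Protection seems partly to be a contest with the enhancing antibodies, and against a human repertoire the same candidates could succeed. I might be buying a manufacturing problem for nothing.

I need three things before signing:

1. I will get convalescent sera from at least two people whose only infection was with serotype 1, 3 or 4, and pilot each dose in mice.
2. I will retest all seven with each serum, giving serum on day −1, sublethal challenge on day 0 and treatment on day 1. Nonimmune-serum and known-protector groups should survive, while nonbinding Fc-silenced controls should reach humane endpoints.
3. At each serum's peak enhancing dilution on K562 cells, I will divide infection with candidate by infection without it. Across epitopes, this is more informative than our titers.

Human-serum survival will decide eligibility, and expression and the mouse-serum results can then break ties. Support for this is slim and lacks patient validation, so I will check whether the donors agree.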